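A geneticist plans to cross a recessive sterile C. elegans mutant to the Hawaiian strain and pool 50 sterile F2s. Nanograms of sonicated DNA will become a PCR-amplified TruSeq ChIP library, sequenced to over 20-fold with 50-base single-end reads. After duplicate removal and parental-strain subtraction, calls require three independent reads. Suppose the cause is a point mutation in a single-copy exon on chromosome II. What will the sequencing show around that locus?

Let's follow the mutant chromosome from worm to read count. Each sterile F2 carries two mutant copies, so our pool holds 100 chromosomes, all with the lesion. Recombination swaps in Hawaiian sequence increasingly often as we move away from it. Sterile animals may yield less DNA, but their somatic cells carry the same genotype.

Next we sonicate, ligate and amplify, losing molecules at each step. Could we lose enough to leave a gap? The genome is about 100 megabases, so one nanogram holds roughly 10,000 copies. Even if only a few percent become library, we retain hundreds of distinct fragments per position and sample only about 20. PCR disfavours extreme base composition, but an ordinary exon is unlikely to drop out.

Then we align and remove duplicates. Fifty-base reads map well in single-copy sequence, and each base can be covered from 100 distinct start-and-strand combinations, so chance duplicates cost us only around a tenth. Falling below three reads would take roughly a sevenfold local loss. Finally, subtracting the unmutagenised parent removes background variants and leaves the new mutation.

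We should therefore see Hawaiian alleles fall from about 50% in unlinked regions to nearly zero around the locus on chromosome II. The trough will probably span one to several megabases, wider in the recombination-poor centre. Within it, the causal change should appear homozygous, in essentially all of roughly 15 to 25 independent reads, possibly alongside a few linked passenger mutations.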